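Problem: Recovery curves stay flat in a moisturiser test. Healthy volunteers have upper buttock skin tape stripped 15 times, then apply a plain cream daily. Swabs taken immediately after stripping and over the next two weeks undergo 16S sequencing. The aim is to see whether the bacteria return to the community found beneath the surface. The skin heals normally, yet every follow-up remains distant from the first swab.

Likely cause: The reference was taken too deep. Bacteria live mainly in the outer layers, and by about 15 strips their DNA is usually undetectable here. You may be measuring distance from contaminants.

Check: Compare the first swabs with air-exposed blanks by 16S qPCR. If they match, resequencing will not help.

Fix: Repeat with separate reference and injury depths.

1. Measure load after 0, 5, 10 and 15 strips with your own tape, since results between labs are mixed. Choose the deepest level reliably above blanks, usually about 10.
2. On one buttock, prepare three separate 2 cm² patches with 0, 5 and about 10 strips. Swab each once, immediately, using about 50 firm strokes of a moistened swab.
3. On the opposite buttock, strip four unswabbed patches 15 times. Sample a different one on days 1, 3, 7 and 14, so earlier swabbing cannot disturb regrowth.
4. Confirm that baselines exceed blanks, then report weighted UniFrac distances to each volunteer's own surface and deep baselines.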